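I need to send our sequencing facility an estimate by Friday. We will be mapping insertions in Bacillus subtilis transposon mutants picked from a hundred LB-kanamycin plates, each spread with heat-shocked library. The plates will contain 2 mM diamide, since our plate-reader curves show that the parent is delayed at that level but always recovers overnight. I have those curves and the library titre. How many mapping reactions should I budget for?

As planned, you may have nothing to map. Diamide that merely delays broth growth can prevent colonies entirely, probably because isolated cells cannot clear it collectively. Before budgeting, spread your heat-shocked library at screening density on fresh kanamycin plates with 0, 50, 100, 200, 300 and 400 µM. Take the dose leaving discrete colonies without satellites at 40 hours. It may be near 200 µM, but half can allow satellites and double can leave nothing. Multiply its colonies per plate by 100 to estimate picks, and reserve mapping for the minority that pass a broth retest.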